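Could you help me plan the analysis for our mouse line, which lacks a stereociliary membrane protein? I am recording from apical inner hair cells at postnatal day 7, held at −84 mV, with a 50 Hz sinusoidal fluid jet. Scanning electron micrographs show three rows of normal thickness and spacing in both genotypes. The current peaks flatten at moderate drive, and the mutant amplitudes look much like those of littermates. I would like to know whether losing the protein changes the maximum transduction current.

Your sinusoid is the right stimulus for this comparison. Similar amplitudes would deserve suspicion if the mutant had extra, thickened or crowded rows. Such bundles can move poorly in the jet and split before all their channels are recruited, so they need an excitatory step between two bursts to reveal missed current. Your micrographs show ordinary three-row bundles, and the currents saturate at moderate drive, so you can measure the maximum in the usual way.

1. Match age, cochlear position, solutions and holding potential between genotypes. Keep the jet's tip size and distance consistent, because both affect the force reaching the bundle.
2. Begin each recording with a small stimulus, and save the response as a reference.
3. Raise the sinusoid gradually while watching the bundle, leaving several seconds between sweeps. Stop once the peaks are flat and the amplitude has levelled off. More pressure would only risk damage.
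4. Record a few sweeps at that drive, checking that the inhibitory half-cycle closes the channels.
5. Repeat the small stimulus. If the response has fallen and stays down, or if you saw rows separate, discard the sweeps taken after that change.
6. For each cycle, measure the difference between the current with the channels closed and the current at the excitatory peak. Average these peak-to-peak values to obtain one maximum per cell.
7. Compare genotypes, allowing for the fact that cells from one mouse are not independent. Report the difference with its confidence interval and the numbers of cells and animals.

If the amplitudes remain similar, take that result at face value. Loss of the protein has no detectable effect on maximum current at this age and position, and the confidence interval shows how large a change you could have missed.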